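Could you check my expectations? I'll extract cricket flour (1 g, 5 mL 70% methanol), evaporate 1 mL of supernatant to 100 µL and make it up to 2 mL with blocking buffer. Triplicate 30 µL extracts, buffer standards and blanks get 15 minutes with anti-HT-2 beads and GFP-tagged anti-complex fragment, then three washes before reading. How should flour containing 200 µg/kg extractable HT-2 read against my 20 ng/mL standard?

Start with the mass balance. One gram at 200 µg/kg contains 200 ng of HT-2, giving 40 ng/mL in 5 mL. Your 1 mL aliquot carries 40 ng, which ends up in 2 mL, so the assay sees 20 ng/mL. A 30 µL portion of either extract or standard therefore delivers 0.6 ng.

The main question is whether equal concentrations give equal signals in extract and buffer. Your final solution contains the extractables from 0.1 g of flour per mL, which could affect binding, fluoresce or quench GFP. However, 70% methanol leaves most of the fat, chitin and bulk protein behind, blocking buffer limits nonspecific adsorption, and three washes remove soluble pigments before you read. Interference during binding would survive washing, but it would need to suppress complex formation substantially in a diluted, buffered extract. A modest shift is plausible, while a severalfold one is unlikely.

Methanol could also weaken binding, but evaporation removes it preferentially. Even if the remaining 100 µL were still 70% methanol, you would have only 3.5% after dilution, and the real figure should be much lower. HT-2 is not appreciably volatile, and stopping short of dryness helps recovery, especially if you rinse the tube walls with the buffer.

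Expect the flour to read about the same as your 20 ng/mL standard after blank subtraction. Each ng/mL in the final extract corresponds to 10 µg/kg in the flour. Spiking a toxin-free flour extract to 20 ng/mL would measure any small matrix bias, but your preparation is sound as planned.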